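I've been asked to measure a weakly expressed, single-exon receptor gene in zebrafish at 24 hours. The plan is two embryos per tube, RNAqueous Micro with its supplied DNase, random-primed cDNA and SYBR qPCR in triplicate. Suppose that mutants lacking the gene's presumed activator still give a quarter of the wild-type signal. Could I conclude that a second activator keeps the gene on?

That conclusion rests on a small remaining signal, from an assay that responds equally to the thing I want and to something I'm supposed to have removed. Whenever that is so, whatever escapes removal sets a floor under the measurement. Abundant targets hardly notice the floor, but a target that has really disappeared can seem to persist.

With no intron between my primers, the gene itself amplifies just like its cDNA. Leftover genomic DNA would push the mutant value up, and I could spend months hunting for an activator that doesn't exist. So no, I couldn't conclude that yet.

Nor does the supplied DNase reassure me. At this input it leaves more DNA than the gDNA Eliminator column of RNeasy Plus Micro does alone, and some survives even a second digest. The reason is unknown and the evidence limited, but it's enough to make RNeasy my default.

I'll run 2 ng of each RNA without reverse transcription, beside no-template controls, against the receptor and against a multicopy repeat, which reveals residue that an ordinary gene misses. A weak repeat signal alone means traces, and I can proceed. If the receptor amplifies too, I'll add a heat-labile double-strand-specific DNase and retest before interpreting that remaining quarter.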